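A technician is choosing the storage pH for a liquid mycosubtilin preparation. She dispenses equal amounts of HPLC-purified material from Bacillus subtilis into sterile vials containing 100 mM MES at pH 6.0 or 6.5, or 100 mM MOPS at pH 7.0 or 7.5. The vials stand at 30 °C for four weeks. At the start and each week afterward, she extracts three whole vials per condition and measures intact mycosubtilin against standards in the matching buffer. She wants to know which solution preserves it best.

Question 1. When does using MES at low pH and MOPS at higher pH give a misleading picture of mycosubtilin yield?

It can do so when living Bacillus cultures are making the compound. MES at 100 mM can suppress production severalfold, so a buffer effect gets blamed on acidity. Such cultures are better screened in MOPS alone, although it is uncertain how widely strains share this sensitivity.

Question 2. Does that concern require her to redesign this experiment?

It does not. She put a fixed amount of purified compound into sterile vials, so there is no production to suppress. Choosing each buffer by its pKa is appropriate here and keeps each solution near its intended pH.

Question 3. How should she choose the storage solution?

She should express each measurement as a fraction of its starting value and plot the natural logarithm against time. If the plots are straight, their negative slopes are the first-order loss constants. She can then select the buffer and pH with the smallest constant, taking the confidence intervals into account.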